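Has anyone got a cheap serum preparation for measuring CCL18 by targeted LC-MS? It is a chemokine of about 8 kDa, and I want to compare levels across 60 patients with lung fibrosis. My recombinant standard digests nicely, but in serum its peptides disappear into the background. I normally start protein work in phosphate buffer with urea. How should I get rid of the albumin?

Dilute in plain water, then bring it to 60% acetonitrile: one volume serum, one water, three acetonitrile. Your phosphate would make small proteins drop out earlier, alongside albumin. Your urea may keep albumin dissolved, and acetonitrile supplies partial denaturation anyway. Don't stop at 50%, where albumin removal is less complete.

After 10 minutes of bath sonication at 20 °C, centrifuge at 12,000 × g for another 10 and vacuum-dry the supernatant. CCL18 retention isn't guaranteed, so immunoblot pellet and supernatant first. If it precipitates, try more water while holding 60%.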